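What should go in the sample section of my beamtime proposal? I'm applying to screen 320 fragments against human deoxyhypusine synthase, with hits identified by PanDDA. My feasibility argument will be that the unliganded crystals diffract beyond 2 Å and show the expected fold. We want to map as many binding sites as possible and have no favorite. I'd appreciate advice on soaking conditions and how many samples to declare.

Propose crystals grown with NAD. Resolution and an intact fold do not make the unliganded form suitable for this screen. Its NAD-binding loops are disordered, and they are the chief source of a flood of false PanDDA events. Co-crystallization orders them, giving you results you can interpret. That is worth the loss of the NAD pocket even in a search for as many sites as possible, and fragments still reach the rest of the active site and its entrance tunnel.

Your sample section could read:

"The enzyme (20 mg/mL) will be supplemented with 5 mM NAD to order its cofactor-binding loops, and crystallized by mixing 1:1 with mother liquor. Fragment stocks (1 M in DMSO) will be diluted tenfold in mother liquor, giving 100 mM fragment and 10% DMSO. After a 24-hour soak, two crystals per fragment will be flash-cooled."

Budget for fresh trays, as nobody can yet promise that soaking NAD into your present crystals would do the same job. Then request time for 640 soaked co-crystals.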